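Anyone testing whether gold nanoparticles puncture lipid vesicles would assume that a flat salt-only blank clears the salt of blame. But citrate-coated particles that release dye in saline release almost none in low salt. Salt possibly stiffens the membrane or clumps the particles. Either way, a background ingredient can be silent in the control and decisive once the treatment arrives.

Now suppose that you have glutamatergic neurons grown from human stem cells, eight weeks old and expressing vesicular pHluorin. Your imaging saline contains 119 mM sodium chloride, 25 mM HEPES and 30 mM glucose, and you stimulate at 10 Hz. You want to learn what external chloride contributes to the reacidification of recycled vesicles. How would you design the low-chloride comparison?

Look at what you would carry unchanged into every dish. An abundant component can combine with your treatment to produce something that neither produces alone. Chloride removal corresponds to the particles, HEPES to the salt, and your normal recovery trace to that reassuring blank. Each vesicle swallows buffer as it forms. Without chloride its pump probably stalls early, so the buffer could hold the pH up, and you would announce that full acidification requires chloride.

In hippocampal cultures, the endpoint does depend on the buffer. Gluconate leaves a plateau in 25 mM HEPES but none in 5 mM, and methanesulfonate allows full recovery even in 25. What persists is slower acidification. For your human cells, treat that as a reason to check.

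You still need a buffered bath, so vary the HEPES instead of removing it. Prepare chloride, gluconate and methanesulfonate salines at both concentrations. Fit each decay with a free plateau, and measure acidification speed under a rapid pH 5.25 surface quench. Assign to chloride only what survives both substitutes and both buffer levels.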